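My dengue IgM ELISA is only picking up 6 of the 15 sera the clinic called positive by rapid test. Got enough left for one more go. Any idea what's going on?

My best bet is that the two tests are measuring different things. Many dengue rapid tests detect NS1, which appears from the first day of fever, whereas IgM only becomes reliable from about day 5. Before using any more serum, ask the clinic which line was positive (NS1, IgM or IgG) and how long each patient had been ill.

The likely explanations, in order, are:

- The samples were taken too early. If the nine misses were NS1 positive or drawn before day 5, use what's left for RT-PCR or an NS1 ELISA, since repeating the IgM will probably give the same result.
- These are secondary infections, in which IgM can be low or absent. A strong IgG capture result early in the illness supports this, and PCR is the best confirmation in the first week.
- The rapid test overcalled. Faint bands, late reading and flavivirus cross-reactivity all cause false positives, and IgG alone may just reflect past infection.
- Your ELISA is running weak. Suspect this if the positive control is near its lower limit or the misses cluster just under the cutoff. Normal controls don't exclude it, since in a capture kit they may bypass the antigen and detection antibody. Check expiry dates, antigen preparation and incubation temperature. If it's an indirect assay, use IgG absorbent or switch to IgM capture, because IgG competes for antigen.

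I'd only repeat the IgM on samples that were IgM positive at the clinic or drawn from day 5 onwards. First run one strip with the controls and an independently confirmed, weakly positive dengue IgM serum, and change lot or kit if it's missed. Then test in duplicate at the kit dilution, including that serum and two of your six positives, and accept negatives only if all three read positive. At a typical 1:100, 5 µL of serum is plenty, so freeze the rest at -80 °C for PCR, which usually takes 140 to 200 µL.

For anything still unresolved, request a second bleed 10 to 14 days after the first and look for seroconversion. Meanwhile, report those as IgM not detected, with dengue not excluded.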